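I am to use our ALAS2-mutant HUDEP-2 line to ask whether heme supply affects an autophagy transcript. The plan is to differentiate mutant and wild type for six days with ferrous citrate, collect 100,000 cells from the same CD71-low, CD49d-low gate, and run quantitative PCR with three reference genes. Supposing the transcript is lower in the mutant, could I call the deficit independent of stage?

My two sorting criteria both have to withstand the very defect I am studying. If one thing can move them together, requiring both buys little assurance. Cryo-electron microscopists face something similar when maps from separate halves of their data agree on false detail, possibly because one flexible model has fitted noise in both.

For me, the thing in common is altered heme and iron metabolism. I would like CD49d to be independent, since it isn't a classical iron-regulated protein, but it can fall with CD71 in these mutants while their morphology lags. The mechanism is unsettled. My gate could collect younger mutant cells, and a transcript that rises with maturation would then look specifically deficient.

I will drop the sort and stage blinded May-Grünwald-Giemsa cytospins by nuclear condensation and size. I will restage after differentiation with 1 mM 5-aminolevulinic acid, which should relieve a lag caused by heme shortage. Then I will compare day 6 mutants with wild type from around day 4.5, confirming that it looks no more mature. If the deficit persists, delay alone is unlikely to explain it.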